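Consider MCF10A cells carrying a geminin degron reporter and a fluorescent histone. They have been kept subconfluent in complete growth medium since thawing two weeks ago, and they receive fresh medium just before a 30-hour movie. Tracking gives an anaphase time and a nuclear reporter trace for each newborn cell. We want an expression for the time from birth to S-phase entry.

During G1, APC/C-Cdh1 marks the reporter for destruction, leaving a nearly flat baseline, a + b·t. When the ligase switches off, reporter accumulates, adding a roughly linear rise from time t0. Together these terms give F(t) = a + b·t + c·max(0, t − t0).

Nothing in that expression measures DNA synthesis, so let d be the interval from onset to detectable replication. Then G1 length = t0 + d − anaphase time.

The value of d depends on the culture's history. In the first cycle after mitogen starvation, MCF10A cells begin detectable EdU incorporation about an hour after onset, and dropping d would place entry too early. In continuously cycling cells, the two events roughly coincide.

These cells have spent two weeks growing in complete medium. Feeding them before the movie released them from no arrest, so d is approximately zero and the expression reduces to G1 length ≈ t0 − anaphase time.

Fit each trace around the start of its sustained rise, take t0 as S-phase entry, and subtract that cell's anaphase time.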